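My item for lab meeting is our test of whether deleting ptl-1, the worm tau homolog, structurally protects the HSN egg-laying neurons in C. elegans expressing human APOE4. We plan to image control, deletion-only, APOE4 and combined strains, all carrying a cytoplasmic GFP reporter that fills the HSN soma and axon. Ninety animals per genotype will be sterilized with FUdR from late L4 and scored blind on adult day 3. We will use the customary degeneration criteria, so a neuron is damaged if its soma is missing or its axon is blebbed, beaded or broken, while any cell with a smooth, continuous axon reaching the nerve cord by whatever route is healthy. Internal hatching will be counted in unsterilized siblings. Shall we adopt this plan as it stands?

Before we can see protection, APOE4 has to produce damage that these criteria recognize, and nothing here establishes that it does. Internal hatching indicates failed egg laying, but a neuron can fail without dying or fragmenting. So suppose most APOE4 neurons are still present and smooth on day 3. What structural fault could they have?

From HSN anatomy, I know that the axon normally runs ventrally into the cord, makes its egg-laying synapses at the vulva and continues towards the head. Its function therefore depends on a short stretch being in the right place. An axon that wanders, loops or joins the cord too far forward could miss its targets while looking perfectly smooth. Since PTL-1 binds microtubules, altered growth or maintenance of axon shape is a plausible thing for its deletion to change. Yet “by whatever route” scores all those cells as healthy. We could find strong rescue of hatching, see no structural difference and wrongly call the protection purely functional.

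Is that more likely than ordinary beading and breakage? I can't say that it is, but it is a credible risk, and the two could coexist. Neither blinding nor ninety animals would recover a difference that the scoring rule discards.

FUdR could also hide damage if retained embryos and hatching larvae cause it. However, removing that secondary injury helps us ask whether the neuron itself is protected, and all four strains get the drug, so I would keep it. Damage from losing ptl-1 is covered by the deletion-only strain. A dim reporter could mimic a missing soma, but we have no particular reason to expect that, and a cytoplasmic fill is well suited to tracing the axon.

I would adopt the plan with a change to the scoring. Save stacks covering the soma, proximal axon and vulva, and score abnormal trajectory and branching blind, as a separate outcome defined in advance against normal anatomy. Keep the customary degeneration score alongside it, so that we can say which kind of structural protection, if either, the deletion provides.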